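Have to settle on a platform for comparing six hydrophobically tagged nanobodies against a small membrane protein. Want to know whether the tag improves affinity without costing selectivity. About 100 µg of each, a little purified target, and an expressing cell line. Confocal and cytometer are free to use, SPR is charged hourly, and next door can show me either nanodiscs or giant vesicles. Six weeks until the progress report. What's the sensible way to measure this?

I'd use flow cytometry on your cells. It's free, needs little protein and tests selectivity in a real membrane, whereas learning reconstitution could swallow your six weeks.

Titrate each nanobody and its untagged parent on expressing and target-negative cells. Try ten threefold dilutions from 300 nM in 50 µl, which takes under 5 µg for three repeats. Stain cold to equilibrium, detect with a fluorescent anti-VHH antibody, and compare apparent Kd alongside negative-cell binding. Competition with excess parent, detecting through an epitope it lacks, checks specificity.

Spin stocks first and keep BSA low and constant, because hydrophobic tags aggregate and bind albumin.

Save the purified target for nanodisc SPR on the best two if you need kinetics, with empty discs as reference. Vesicles are better only if lipid composition becomes the question. Bare ones can exaggerate a tag's nonspecific binding, probably because they lack the cell's sugar coat, so if target-free vesicles light up, try about 3 mol% DSPE-PEG2000 as a substitute and check that they fall to background.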